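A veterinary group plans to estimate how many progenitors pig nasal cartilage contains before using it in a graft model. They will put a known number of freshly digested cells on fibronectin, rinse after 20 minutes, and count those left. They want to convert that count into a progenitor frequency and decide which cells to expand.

Ordinarily, one divides attached cells by plated cells and calls that the progenitor frequency, but this assumes that other cells hardly stick.

Let p be the true frequency, a the probability that a progenitor attaches, and b that probability for other cells. The attached share is

A = pa + (1 − p)b.

When p is small, A is close to b, so even modest binding by ordinary cells swamps the count. In adult human septum, A is around one half, most likely for that reason. Pig tissue may behave differently, and laboratories already differ in their results, so measure A alongside a BSA control for nonspecific sticking.

The progenitor share among attached cells is pa/A, making enrichment a/A. If A is one half, enrichment cannot exceed twofold.

Later marker staining cannot supply p if culture itself raises the markers, as it does in human septal cells. Instead, compare growth and matrix production in attached, unattached and unsorted cells from each pig. Report A as attachment, and adopt selection only if it outperforms the unsorted digest.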